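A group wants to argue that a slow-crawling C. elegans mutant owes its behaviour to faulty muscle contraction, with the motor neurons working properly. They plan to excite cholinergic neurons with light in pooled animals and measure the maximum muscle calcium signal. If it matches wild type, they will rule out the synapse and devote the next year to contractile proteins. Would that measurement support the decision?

Most people would divide the mutant peak by the wild-type peak and take a ratio near one as evidence of intact release. To see why that fails, follow how the signal arises.

Light drives neurons, neurons release acetylcholine, and muscle converts that input into calcium. The peak therefore depends on release, on muscle responsiveness and on how input builds up over time. Less release need not mean less height. Indeed, unc-17(e113) and unc-13(e1091), defective in loading and priming, peak normally. Greater muscle excitability and accumulating residual release are possible reasons.

Now write the response as ΔF(t) = P × N(t), where P is the peak and N(t) is the shape. Keeping only P discards N(t), which is where these mutants differ: they decline earlier. To recover it, subtract baseline and the blue-light offset, then compute

N(t) = ΔF(t)/ΔF(peak).

A decline takes time to appear, so stimulate for 120 seconds. Begin with cholinergic ChR2(C128S), muscle RCaMP, about 1,000 animals per well, continuous 590 nm imaging and blue light at 1.4 mW/mm².

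A difference in shape must also exceed ordinary variation. First run unc-17(e113) against two wild-type pools, in three replicates, at standard and reduced intensity. Expect separation after about 20–25 seconds. Matching P with reproducibly lower N(t) shows that peaks miss the defect. If P differs only at reduced intensity, strong stimulation may have concealed it. If N(t) lies within wild-type scatter, it cannot score that strain. Where curves separate, try averaging N(t) over 90–120 seconds, and validate that score on new controls.

Finally, compare both P and N(t) in the slow mutant. An early decline keeps the synapse under suspicion without identifying a step. A normal decline cannot exclude it, since the priming mutant unc-18(e234) shows no early fall. The group should collect full traces and, if these look normal, measure evoked currents before committing the year to contractile proteins.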